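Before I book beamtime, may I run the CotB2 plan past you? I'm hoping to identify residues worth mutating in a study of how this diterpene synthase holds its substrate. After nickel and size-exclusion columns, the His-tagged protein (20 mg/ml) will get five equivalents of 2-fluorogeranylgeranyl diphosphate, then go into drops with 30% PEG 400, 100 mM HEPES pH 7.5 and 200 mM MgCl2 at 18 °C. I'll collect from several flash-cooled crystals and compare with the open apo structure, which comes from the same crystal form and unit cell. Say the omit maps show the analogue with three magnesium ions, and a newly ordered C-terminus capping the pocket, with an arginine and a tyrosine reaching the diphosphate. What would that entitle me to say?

A class I terpene synthase like CotB2 grips the substrate's diphosphate through three magnesium ions and a few basic and hydrogen-bonding side chains. Assembling that cluster closes the pocket, which shields the carbocations from water. The 2-fluoro group makes ionisation much harder, so your analogue should let you catch the enzyme loaded and ready to react. Omit density for the analogue, the metals and the tail would be good evidence that they are really there, since the omitted atoms weren't used to calculate the phases.

With a newly ordered terminus, I do have to ask whether a neighbouring molecule in the crystal has pushed it into place. That would be a serious possibility if the complex packed differently from the apo protein. But yours share a crystal form and unit cell, so the tail has essentially the same neighbours in both, and without ligand the site stays open. The lattice alone evidently isn't enough to close it. The arginine and tyrosine also reach the diphosphate itself, which is what you'd expect of closure driven by binding, and fits the conserved RY pair in bacterial terpene synthases. So I wouldn't put the cap down to packing.

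You'd be entitled to say that binding of the analogue with three magnesium ions orders the C-terminus into a closed conformation, in which that arginine and tyrosine contact the diphosphate. It's a sound model for how the natural substrate is held, and how much each contact contributes is what your mutants will measure.

I'd put those two residues first, with Arg to Ala and Lys to probe charge and geometry, and Tyr to Phe to test the hydroxyl. A truncation removing the cap would be a useful companion, followed by the residues lining the hydrocarbon chain. Go ahead and book the beamtime.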